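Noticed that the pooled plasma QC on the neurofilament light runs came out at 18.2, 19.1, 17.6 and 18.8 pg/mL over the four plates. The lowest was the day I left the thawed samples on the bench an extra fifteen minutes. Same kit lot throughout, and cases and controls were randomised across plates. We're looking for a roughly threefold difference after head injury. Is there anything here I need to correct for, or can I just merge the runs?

You can merge the runs without correction. Your QC averages 18.4 pg/mL with a between-plate CV of about 3.6%, well inside the usual 10 to 15% allowance and tiny beside a threefold difference. Using one lot and randomising cases and controls protects the comparison further.

The 17.6 is only about 4% below the mean, which is ordinary assay scatter. Neurofilament light is stable in plasma for days at room temperature, so the extra fifteen minutes is no concern. Rescaling plates to a single QC would risk adding that measurement's noise to every sample.

Analyse log-transformed concentrations, since they tend to be skewed, and account for age and time since injury as your design allows. Report the QC mean and CV in your methods.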